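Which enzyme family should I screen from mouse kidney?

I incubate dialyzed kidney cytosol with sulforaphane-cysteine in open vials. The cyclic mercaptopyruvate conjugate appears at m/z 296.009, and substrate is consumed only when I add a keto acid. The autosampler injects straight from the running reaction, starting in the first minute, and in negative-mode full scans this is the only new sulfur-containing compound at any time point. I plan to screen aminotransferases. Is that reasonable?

Go ahead and assay candidate aminotransferases with your conjugate and the keto acid that supports turnover. Your data justify that choice.

The cyclic product can mislead when it has been through solid-phase extraction or preparative HPLC. During such handling, a 4-amino analogue that still holds the cysteine nitrogen can turn into it spontaneously, making a possible oxidation look like transamination. You, however, inject the live reaction from its first minute, and your full scans show no second product. That analogue would have appeared at m/z 295.025. The keto acid requirement agrees with the ordinary reading, since air alone supports no turnover. You have no need for a nitrogen-labeling experiment before screening.

Choose aminotransferases expressed in kidney cytosol, and supply pyridoxal phosphate. Glutamine transaminase K is a sensible inclusion because it accepts many cysteine conjugates. Run boiled-enzyme and no-acceptor controls, measure initial rates, and confirm that the amino acid corresponding to your acceptor accumulates along with the product. Finally, deplete your best candidate from the cytosol to learn how much of the activity it explains.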